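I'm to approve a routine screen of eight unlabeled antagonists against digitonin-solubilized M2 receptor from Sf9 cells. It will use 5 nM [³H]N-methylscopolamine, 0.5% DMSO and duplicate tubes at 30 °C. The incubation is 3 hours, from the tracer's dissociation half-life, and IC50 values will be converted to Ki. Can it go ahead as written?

The conversion assumes equilibrium, and our only evidence for that is how fast the tracer leaves. Any slower change in the sites themselves would escape that test and leave me measuring against a moving baseline.

My baseline is tracer binding without competitor, and in this preparation it does move. It peaks near 20 minutes and then subsides, apparently as sites slip to lower affinity. At 3 hours it is still too high, so every Ki would rest on a transient control and a doubtful tracer Kd.

I shouldn't hurry to spare the receptor, because the decline ends at a nonzero level that lasts from 9 to 21 hours. I'll rewrite the incubation as 15 hours and remeasure the tracer Kd then, expecting about 10 nM. Since competitors may take longer, I'll also compare inhibition curves at 15 and 21 hours, and calculate Ki only where they agree.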